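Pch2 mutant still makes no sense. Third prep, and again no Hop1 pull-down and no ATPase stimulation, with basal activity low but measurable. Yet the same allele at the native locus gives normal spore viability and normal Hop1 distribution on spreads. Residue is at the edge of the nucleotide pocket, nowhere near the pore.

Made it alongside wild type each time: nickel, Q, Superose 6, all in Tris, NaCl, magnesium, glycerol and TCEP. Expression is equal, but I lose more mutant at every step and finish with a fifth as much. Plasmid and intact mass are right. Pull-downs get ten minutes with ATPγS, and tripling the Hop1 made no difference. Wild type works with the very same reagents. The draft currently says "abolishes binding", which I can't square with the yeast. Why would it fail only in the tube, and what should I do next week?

My best bet is your nucleotide-free prep. The mutation may weaken nucleotide binding or stability, so Pch2 deteriorates during purification, whereas millimolar ATP protects it in yeast. That would explain the losses too, and ten minutes with ATPγS needn't undo it.

Next week, split both pellets and purify with and without 1 mM ADP in every buffer (1 mM MgATP is an optional third condition). Skip the Q, record yields and assay binding and stimulation fresh. Use Bradford, since ADP absorbs UV, and equalise final ADP. Compare with matching wild type, which can shift too. Check hexamer content by mass photometry and stability by thermal shift.

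Alternatively, the mutant may need more nucleotide in the assay, or bind ATPγS poorly. Test that meanwhile by titrating existing protein up to 5 mM ATP (ATPase) or ATPγS (pull-down), with matching magnesium.

If neither helps, try co-IP from meiotic cells in a Walker B background, since partners may stabilise it. For now, write "binding was not detected with protein purified without nucleotide", then report both conditions.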